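In the endoplasmic reticulum membrane protein complex (EMC) of insect-stage *Trypanosoma brucei*, genuine subunits often co-precipitate in only one direction: one pulls down another, but the reverse immunoprecipitation (IP) fails. Requiring reciprocal recovery therefore discards real subunits.

This happens with both HA and Myc tags in Triton X-100/NP-40 detergent extracts. Buried tags or dissociation during capture are possible explanations, as is weak detection. However, at least one EMC pair works both ways, as do subunits of this organism's calcium uniporter. Results differ between labs, and no general failure rate is established, so check your own complex.

Lead with native gel electrophoresis, which separates intact complexes. All trypanosome EMC subunits co-migrate, including one that pull-downs miss. Whether this reflects the gel or its different detergent isn't established, nor is how often non-subunits co-migrate.

1. Solubilize crude membranes mildly. For this EMC, 1.5% digitonin and 4–12% gels work. Include untagged cells for each antibody and disregard bands they share, because anti-HA alone can give a complex-like band. A sharp band for your tagged target (the bait) doesn't guarantee that every subunit was retained. Human complex IV keeps its subunit NDUFA4 at 0.08% dodecyl maltoside or less, but can lose it at higher concentrations while otherwise staying assembled. Protocols commonly use 1–2%.

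2. Check known subunits first, splitting one extract between a native blot and IPs in both directions. Load 1% of the input, 3–10% of the eluate to confirm bait capture, and the remainder to detect its partner. Check specificity with an IP lacking tagged bait and a blot for an unrelated protein. If known subunits co-migrate but precipitate one way, do not require reciprocity. If they work both ways, take one-way candidates through step 4. If the complex falls apart even in mild detergent, native gels cannot decide membership.

3. Run candidates beside the bait. If a native band is missing, titrate the detergent down before retagging, excluding the candidate or calling it merely associated.

4. For doubtful cases, a workable test is to remove a known subunit and follow the candidate on native and denaturing blots. Losing the native band while the protein persists supports membership. A fall in total abundance is weak support, because non-subunits also fall. An unchanged band excludes nothing, because some subunits are dispensable for assembly.

The usual approach still holds when a pair co-precipitates both ways with clean controls: accept that interaction.

Neither a failed reverse IP nor a missing native band vetoes membership. Treat co-migration alone as provisional, and co-precipitation alone as association only after titrating the detergent down. Accept candidates that reproducibly co-migrate and specifically co-precipitate in either direction.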